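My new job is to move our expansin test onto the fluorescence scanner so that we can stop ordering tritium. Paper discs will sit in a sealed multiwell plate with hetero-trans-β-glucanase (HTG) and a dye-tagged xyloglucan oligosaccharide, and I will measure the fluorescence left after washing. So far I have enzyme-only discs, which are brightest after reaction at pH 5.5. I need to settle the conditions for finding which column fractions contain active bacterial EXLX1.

It is tempting to use the condition that gave the brightest discs, but I need the one that best separates wells with expansin from wells without it. The scanner still reports HTG grafting onto cellulose, so I expect the same behaviour as with tritium. Stimulation should be insignificant at pH 5.5, moderate at 6–6.8 and greatest at 4.5. At 5.5 I could throw away my best fractions.

My first plate will therefore compare known active EXLX1 with matching buffer, in triplicate, at pH 4.5, 5.5, 6 and 6.8. I will wash every disc alike and read them all under identical conditions. After subtracting inactive-HTG blanks, I will calculate R = fluorescence with expansin / fluorescence with buffer. The pH with the largest reproducible R and a signal well above background becomes my screening condition. The evidence for this pattern is thin, so that plate has the final say.

The fractions also differ in total protein, which could mimic expansin by keeping HTG from becoming immobilised on paper. I will put 0.33 mg/ml bovine serum albumin in every well and retest positives with much more. Real stimulation should persist.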